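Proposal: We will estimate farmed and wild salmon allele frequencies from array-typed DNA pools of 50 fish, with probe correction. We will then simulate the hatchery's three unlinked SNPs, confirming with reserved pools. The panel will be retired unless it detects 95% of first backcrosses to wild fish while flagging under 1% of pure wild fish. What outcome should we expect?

Review: Your estimate and its confirmation use one kind of measurement, so they could be wrong together. Yeast toxin assays that all score death or inhibition likewise unite in missing cells that merely change shape. Pools can exaggerate divergence, possibly by missing rare alleles, and reserved pools would repeat the flattery.

To mislead you, however, that bias must be able to lift the panel over your threshold. Even with three perfectly diagnostic markers, one backcross in eight inherits only wild alleles, capping detection near 88%. No exaggeration of frequencies can raise that ceiling. Run the simulation on the pool frequencies as proposed, and expect to retire the panel.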